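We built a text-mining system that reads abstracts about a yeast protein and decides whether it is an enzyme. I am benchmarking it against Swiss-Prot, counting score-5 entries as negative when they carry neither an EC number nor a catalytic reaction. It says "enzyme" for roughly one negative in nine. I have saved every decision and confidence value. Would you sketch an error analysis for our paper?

Begin with the answer key. A score of 5 means an entry says a lot, yet its catalytic function may appear only in a name or Gene Ontology term. Your system could read an abstract correctly and still be marked wrong.

Have a colleague who has not seen the decisions classify every negative from its current record, including family, qualifiers and cautions. Their rules should first catch misleading cases, such as kinase inhibitors, regulatory subunits and pseudoenzymes. Next they should separate explicit catalytic annotations, merely suggestive evidence, recognized noncatalytic roles without catalytic evidence, and unresolved records. Reading a sample of each group will expose bad rules.

Now join the decisions to those four groups and show their sizes, mean confidence in "enzyme" and positive-call rates. If calls are enriched in the first two, the key is probably contributing errors. Calls in the third are your best material for debugging.

Publish one in nine as the rate for proteins without enzyme annotation. Add the third group's rate, with and without the unresolved records, which may be harder cases.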